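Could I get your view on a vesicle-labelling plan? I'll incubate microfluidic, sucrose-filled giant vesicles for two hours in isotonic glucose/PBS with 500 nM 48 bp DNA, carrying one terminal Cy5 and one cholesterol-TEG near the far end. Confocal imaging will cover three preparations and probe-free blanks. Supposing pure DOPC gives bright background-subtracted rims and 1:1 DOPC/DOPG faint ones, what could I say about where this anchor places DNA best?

Following the probe from tube to rim, the first place to lose it is on plastic, glass or in cholesterol-driven aggregates. Those losses should be similar for both compositions if you use the same stock and chambers. The vesicles themselves could also deplete it, but 500 nM is about 300 million molecules per nanolitre, whereas a well-coated 20 µm vesicle holds roughly ten million. Only a crowded chamber would run short, and reversing your ranking would require much greater depletion in the DOPG samples. The fluorescence between vesicles will show whether that happens.

At the membrane, Cy5 could act as a second anchor, since cyanine dyes have some affinity for bilayers. However, one dye is a much weaker anchor than cholesterol, and it would have to hold a duplex carrying nearly a hundred negative charges. It is unlikely to produce bright rims at this concentration. If it is the cationic form, it should also favour DOPG, working against your result. A cholesterol-free duplex would confirm this, but the comparison does not hinge on it.

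The last step is turning bound DNA into light. Faint rims could conceal abundant probe if DOPG strongly quenched Cy5, but the dye sits at the opposite end of a stiff, roughly 16 nm duplex, mostly in the same buffer in both cases. Self-quenching severe enough to invert the ranking is implausible with dyes spaced apart by DNA. The duplex stays paired in PBS and does not cross intact bilayers, so the rim reports outer-surface attachment.

You could therefore say that this cholesterol-TEG construct labels neutral DOPC more effectively than 1:1 DOPC/DOPG, most likely because the anionic surface repels the DNA next to the anchor. With matched imaging settings, report the rim intensity ratio as relative loading after two hours at 500 nM in glucose/PBS. DOPC is the better choice of the two under those conditions, although magnesium or higher salt could narrow the gap.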